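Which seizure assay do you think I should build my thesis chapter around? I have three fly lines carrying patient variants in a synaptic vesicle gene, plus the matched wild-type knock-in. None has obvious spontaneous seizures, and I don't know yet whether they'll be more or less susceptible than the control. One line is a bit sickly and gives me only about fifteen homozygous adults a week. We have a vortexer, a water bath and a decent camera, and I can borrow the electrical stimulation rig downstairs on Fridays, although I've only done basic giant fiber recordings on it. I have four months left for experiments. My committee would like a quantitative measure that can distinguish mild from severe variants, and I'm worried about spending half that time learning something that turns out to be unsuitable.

I'd build it around electrical seizure threshold. It gives a graded measure, detects shifts in either direction and needs few flies, whereas vortexing could give you four rows of zeros. Your giant fiber experience covers most of the technique.

- Spend three Fridays piloting the control and a bang-sensitive mutant, using 300 ms trains of 0.5 ms pulses at 200 Hz. Continue if you can reliably seize both, separate them and manage about twelve flies a day.
- Use the next eight or nine to collect about 25 flies per genotype, blinded, interleaved and matched for age and sex. That leaves roughly a month spare.
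- Give each fly one train. Weak shocks may protect against later ones despite five-minute rests, perhaps especially in vesicle recycling mutants, so stepping up within a fly could misrank your variants. Within each genotype, step down about 10% for the next fly after a seizure and up otherwise, then estimate the voltage at which half seize, with confidence intervals. If you do step within flies, start some of each genotype low and others above the typical threshold, and check that similar fractions seize before treating nonresponders as having high thresholds.
- On other days, film separate flies in vials submerged at 40 to 42 °C for two minutes, scoring seizure onset and recovery. Score paralysis separately, as synaptic mutants can paralyze without seizing. Try a 10 s vortex once too.

If the rig pilot fails, make heat your main assay, provided it separates the lines. Start expanding the sickly stock now, and give the rig first call on its homozygotes.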